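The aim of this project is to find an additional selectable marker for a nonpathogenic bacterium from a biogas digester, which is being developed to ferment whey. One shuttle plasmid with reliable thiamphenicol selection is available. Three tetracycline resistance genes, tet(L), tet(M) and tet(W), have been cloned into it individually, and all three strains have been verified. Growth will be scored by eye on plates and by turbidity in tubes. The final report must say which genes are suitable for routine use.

The usual first move would be to streak each strain on a few tetracycline plates and discard any that do no better than the control. That risks losing a good marker, since a gene that fails with one drug on agar may protect against an analogue or in broth. Unless tetracycline immediately gives clean selection, each candidate will receive the full assessment below.

1. Candidates will be expressed from a strong promoter, with thiamphenicol maintaining the plasmid. The empty-vector strain will serve as the control.

2. The drug panel will include tetracycline, oxytetracycline and doxycycline from the outset. We have no evidence that either analogue is better in this organism, so each will be measured independently.

3. Plates will contain 0, 0.5, 1, 5, 10, 15, 20, 25, 35 or 50 µg/ml, with candidate and control on opposite halves.

4. The selection window will run from the lowest concentration giving no control growth to the highest supporting the candidate. A tie will prompt finer steps below the shared inhibitory dose, including doses under 0.5 µg/ml if needed. This matters because a window narrower than twofold can fall between neighbouring plates.

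5. Every titration will be repeated in broth, whatever the agar shows. Conditions for colony isolation and liquid maintenance will be chosen separately.

6. Promising doses will be challenged with newly transformed cells and a no-DNA control, because dense inocula can exaggerate resistance. Acceptance will require a clear control plate and colonies confirmed to contain the plasmid.

7. The report will list every combination of gene, drug and medium as usable, not usable or untested, with the dose range where one exists. A gene with only failed and untested entries will remain undecided.

Failure of one tet gene will not count against the other two or against tetracycline itself. All recommended doses will apply only to this strain and these media.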